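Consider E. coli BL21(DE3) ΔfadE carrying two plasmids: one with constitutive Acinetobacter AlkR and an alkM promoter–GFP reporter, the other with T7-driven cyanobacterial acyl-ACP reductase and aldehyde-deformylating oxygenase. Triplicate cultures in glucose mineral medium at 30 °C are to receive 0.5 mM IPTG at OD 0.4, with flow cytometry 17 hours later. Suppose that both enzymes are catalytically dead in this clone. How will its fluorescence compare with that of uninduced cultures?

The reporter depends on AlkR binding an alkane and activating the alkM promoter. IPTG will induce T7 RNA polymerase and hence both pathway proteins, but a dead reductase makes no fatty aldehyde and a dead oxygenase makes no alkane. E. coli has no alkane pathway of its own, the fadE deletion only blocks fatty acid breakdown, and glucose mineral medium supplies no hydrocarbon. AlkR therefore lacks its effector in both sets of cultures.

Could IPTG switch on the reporter directly? It would have to relieve LacI repression at that promoter or act as a ligand for AlkR. The alkM promoter is not controlled by LacI, and a very polar sugar analogue is a poor match for a regulator that recognises long hydrocarbon chains. The T7 promoter is also on a separate plasmid, so transcription from it cannot read through into GFP. There is no credible route to a false alkane signal here.

Making two inactive proteins will still use resources and may slow growth, which can shift cell size and background GFP a little. That is far short of switching the sensor on.

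The induced cultures should therefore show about the same low, basal fluorescence as the uninduced ones at 17 hours, with largely overlapping flow cytometry histograms and no distinct bright population.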